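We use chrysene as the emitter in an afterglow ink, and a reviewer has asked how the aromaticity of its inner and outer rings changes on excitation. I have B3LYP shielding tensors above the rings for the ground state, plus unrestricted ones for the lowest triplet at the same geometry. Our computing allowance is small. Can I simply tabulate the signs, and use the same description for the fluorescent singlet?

Spend your allowance on one more triplet calculation, using UHF with gauge-including atomic orbitals and your present basis and coordinates. Full π-space CASSCF would be preferable, but chrysene's eighteen electrons in eighteen orbitals will exceed your budget.

Signs alone are risky because UB3LYP leans toward triplet antiaromaticity, even with almost no spin contamination. Expect an excess over CASSCF of roughly 10–30 ppm in small acenes. Its size in chrysene is uncertain, so don't subtract anything. UHF generally leans the other way, which exposes fragile assignments.

For both methods, tabulate NICS(1)zz by reversing the sign of the out-of-plane orbital shielding 1 Å above each ring center. Call a ring antiaromatic when both are clearly positive, and aromatic when both are clearly negative. If they are modest and differ in sign, show both and call it probably nonaromatic. Near-zero isotropic NICS(0) and NICS(1) would support that reading. The true value need not lie between your two.

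Leave the singlet unassigned. It needs its own calculation, because excited singlets can be aromatic or far more antiaromatic than the triplet.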